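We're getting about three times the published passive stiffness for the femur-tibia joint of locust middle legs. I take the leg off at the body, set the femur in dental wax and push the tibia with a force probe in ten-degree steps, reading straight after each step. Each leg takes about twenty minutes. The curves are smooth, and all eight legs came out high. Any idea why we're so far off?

My best bet is that you're reading before the joint has relaxed. Passive force peaks after a step and then decays for tens of seconds or longer, so immediate readings give smooth, consistently high curves. Hold one step on a fresh leg and record for five minutes. If the force falls towards the expected value, use the paper's waiting time, or a fixed wait long enough for the trace to flatten.

Drying comes next, since an isolated leg can stiffen within twenty minutes. Repeat your first angle at the end, approaching from the same direction. If it reads higher, seal the cut end with petroleum jelly and keep the joint moist, which matters more with longer holds. Keep the wax barely warm and clear of the joint, because heat can stiffen the muscles.

If neither explains it, hang a known weight on the probe and check that the lever arm runs from the pivot to the contact point, with the probe perpendicular to the tibia. Then check that the paper used the same angle range, similarly sized locusts and intact muscles, as stiffness climbs steeply near the joint's limits.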